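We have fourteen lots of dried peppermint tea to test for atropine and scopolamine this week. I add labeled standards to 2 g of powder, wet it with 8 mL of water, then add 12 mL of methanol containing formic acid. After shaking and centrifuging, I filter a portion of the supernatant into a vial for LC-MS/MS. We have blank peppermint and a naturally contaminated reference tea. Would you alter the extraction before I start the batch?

A hasty review would tell you to drop the water, and that would remove something useful from your extraction. Water is a concern when these alkaloids are extracted with acetonitrile and citrate salts, as in QuEChERS. At pH 5 to 5.5 they are almost entirely charged, and the signal falls, probably because they stay in a separate aqueous layer that is discarded.

Your water and methanol form a single liquid phase. Centrifuging only settles the leaf, and you sample the very liquid in which the charged alkaloids are dissolved. Here the water helps by swelling the plant tissue and dissolving alkaloid salts.

Go ahead as you planned:

1. Add the labeled standards, wet the powder and add the acidified methanol.
2. Shake, centrifuge and filter every lot in the same way.
3. Carry a blank, a spiked blank and the reference tea through the batch.
4. Check suppression by dividing the raw area of a spiked blank extract by that of an equivalent solvent standard.

Report the fourteen lots once those controls meet your normal acceptance criteria.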